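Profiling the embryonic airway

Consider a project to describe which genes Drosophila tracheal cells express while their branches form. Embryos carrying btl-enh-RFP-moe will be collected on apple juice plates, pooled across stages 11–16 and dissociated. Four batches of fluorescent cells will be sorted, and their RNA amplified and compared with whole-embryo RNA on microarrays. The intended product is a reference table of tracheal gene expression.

Before collecting the four batches, find out which tissues a small trial sort delivers. Sorting on this breathless reporter yields a mixture. The tracheal marker trachealess reaches only about twice its whole-embryo level, and RNA from tissues other than trachea and ventral midline remains plentiful. Adding a midline sample as a control would leave all of that RNA in your reference table.

**Set up the trial.** Dissociate embryos lacking the reporter and use them to place the fluorescence gate. Sort a few independent reporter preparations, holding back an unsorted portion of each.

**Measure six tissues.** Use qPCR to assay markers specific to trachea, midline, amnioserosa, lateral ectoderm, endoderm and mesoderm in both portions. Replace any marker that is hard to detect in unsorted cells, since its absence after sorting would tell you nothing.

**Judge the whole panel.** A pass requires a strong rise in tracheal markers and the near disappearance of every other marker except those of the midline. In that case, retain the label and gate and include a midline control. Treat any other pattern as a mixed sample.

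**Revise a mixed sort.** The reporter can be seen in amnioserosa, lateral ectoderm and endoderm, so the sorter might be collecting those cells. Unlabelled or autofluorescent cells might also be slipping through, and the qPCR cannot separate these explanations. Begin with a label more restricted to trachea, although how much purity this buys has not been established. Narrow the gate and reject clumps as well, because changing the label may leave carryover untouched. Run the trial again after every change.

If the aim were only to nominate genes for later validation in trachea, the original sort would serve. A reference table must itself be tracheal, so collect the four batches only with a label and gate that have passed.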